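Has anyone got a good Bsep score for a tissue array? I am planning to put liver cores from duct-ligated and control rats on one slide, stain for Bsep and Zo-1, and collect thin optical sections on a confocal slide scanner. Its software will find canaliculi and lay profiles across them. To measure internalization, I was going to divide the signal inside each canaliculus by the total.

Divide Bsep at the Zo-1 peaks by cytoplasmic Bsep, and skip the center. Use M/(N + F), summing both sides, where M covers 0.5 µm on each peak, N covers 0.5 µm of neighboring cytoplasm and F covers 1 µm deeper in. This distinguishes ligated from control tissue better than inside/total or center ratios, which probably confuse open lumen with Bsep-depleted microvilli. Variance wins on manually drawn lines, but yours come from software. Filter and rank them by Zo-1 symmetry and valley depth, then apply the junction ratio to each image's top 20–30.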